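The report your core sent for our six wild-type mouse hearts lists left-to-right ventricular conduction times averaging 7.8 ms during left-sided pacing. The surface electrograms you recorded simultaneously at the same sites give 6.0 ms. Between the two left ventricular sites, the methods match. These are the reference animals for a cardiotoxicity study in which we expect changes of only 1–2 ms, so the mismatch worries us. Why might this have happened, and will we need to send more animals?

You probably won't need more animals, because this can usually be resolved from the existing recordings. Since the methods agree within the left ventricle, my best bet is that the right ventricular optical signals were timed late. I would check these causes in order:

1. The right ventricular upstrokes may have two phases. The wall is thin, and light from deeper tissue, probably the septum, can add a slow second rise that delays the half-amplitude crossing by about the size of your gap. We should check our timing criterion and whether the mismatched sites show this shape in minimally filtered traces. If the frame rate resolves both phases, we can retime every site at the steepest point of the fast rise, with identical zero-phase filtering. About 1 ms of artifact may remain, so at those sites trust the steepest local unipolar downstroke (or main bipolar peak), taking care not to mark an early far-field deflection from the left ventricle.

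2. The views may not share the same time zero. If the ventricles were imaged by separate cameras or in separate acquisitions, a trigger delay would cancel within one view but persist between them. At 1,000 frames per second, two frames would explain your gap. A nearly identical 1.8 ms difference in all six hearts, regardless of upstroke shape, would support this. We can measure the delay by recording an LED pulse in both views and its drive signal on the amplifier, using the original settings, then realign the files.

3. The right ventricular pixels may not match the electrode position. At 0.5 m/s, an error of 0.9 mm gives 1.8 ms, which is easy to make on a curved surface. We can locate the electrode in the raw images and resample beside its tip.

Please don't simply subtract 1.8 ms, as the error may vary between hearts and with treatment. The first step is for us to compare the six paired differences alongside the upstroke shapes, followed by a revised report. If the mismatch persists, the electrograms can serve as your reference. Record them identically in treated hearts either way, since the artifact is as large as your expected effect.

Before dosing, use the corrected between-heart standard deviation to confirm your group size. Six per group gives about 80% power for a 1 ms change only if it is around 0.55 ms or less.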